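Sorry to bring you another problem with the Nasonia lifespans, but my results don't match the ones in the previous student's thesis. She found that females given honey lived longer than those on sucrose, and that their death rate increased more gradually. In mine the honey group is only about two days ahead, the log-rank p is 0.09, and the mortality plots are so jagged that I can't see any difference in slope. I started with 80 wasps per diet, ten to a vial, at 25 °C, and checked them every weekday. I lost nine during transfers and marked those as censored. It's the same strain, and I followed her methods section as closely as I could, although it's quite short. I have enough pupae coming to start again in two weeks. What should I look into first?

First check whether you really disagree with her. Your difference is in the same direction, and my best bet is that the experiment was too small. About 75 deaths per diet reliably detects only a hazard ratio of around 1.6 or more, and jagged mortality plots are normal at that size. Fit a Cox model with vial as a random effect and see whether your confidence interval includes her effect. Censoring the nine losses was correct.

I would then work through these in order.

1. Her slope difference may be uncertain too. Ask your supervisor for her raw data and notebooks, and fit the same Gompertz model to both datasets, with confidence intervals. Slopes usually need several hundred deaths per group. Even a significant slope difference may not recur when the lifespan benefit does, because fitted slope and baseline mortality compensate for each other. A few extra early deaths on honey could have made its curve look flatter, so check whether her honey group also has a higher baseline.

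2. Weekend gaps push three days of deaths onto Monday, which matters in such a short-lived insect. Look for Monday spikes, and treat deaths as interval censored in the Gompertz fits.

3. The food may have differed. Honey varies between jars, and sucrose solution can dry out or spoil. If her sucrose group died much earlier than yours while the honey groups match, ask about concentration, replacement and access to water.

4. The females may have been kept differently. Mating, host access, body size and humidity can all affect lifespan, and are the main suspects if both your curves are shifted from hers.

For the repeat, aim for 200 to 300 females per diet, still ten to a vial, in two or three blocks containing both diets. Collect them within 24 hours of emergence, standardise mating and host access, and randomise them to vials. Use one jar of honey, match the sugar concentrations, replace food every two days and rotate shelf positions. Score daily, arranging weekend cover now. Tapping the wasps down or drawing them towards a light should reduce transfer losses. Only conclude that honey slows aging if a similar slope difference recurs in independent cohorts.

If you can't manage those numbers, use about 150 per diet to test lifespan and leave the slope as exploratory.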